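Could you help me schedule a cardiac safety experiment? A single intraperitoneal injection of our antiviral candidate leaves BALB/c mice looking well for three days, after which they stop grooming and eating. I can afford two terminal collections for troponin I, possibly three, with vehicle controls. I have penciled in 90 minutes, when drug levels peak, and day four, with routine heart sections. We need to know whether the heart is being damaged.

Troponin can be high while mice look healthy and back to normal once they are sick, even though the heart is still damaged. Your 90-minute sample could precede the rise, and day four could follow it. Collect at about 24 and 48 hours instead, with identically bled controls, and spend the third collection at 6–8 hours. Routine sections can miss the injury too, so do not rely on them as a backstop. Labs differ on whether the rise lasts to 48 hours, so check your model with a time course when you can.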